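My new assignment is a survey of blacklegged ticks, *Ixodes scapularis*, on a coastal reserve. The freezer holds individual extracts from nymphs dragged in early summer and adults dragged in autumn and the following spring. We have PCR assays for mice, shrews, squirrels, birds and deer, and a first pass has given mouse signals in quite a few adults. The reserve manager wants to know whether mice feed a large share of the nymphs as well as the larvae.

I could call those mouse-positive adults former mouse-fed nymphs, but that might manufacture the answer. In the related *Ixodes ricinus*, larval host DNA can remain in midgut cells through two molts and be detected about as often as nymphal host DNA. Since meals are often missed, even an adult showing only mouse might have met that mouse as a larva. If mice feed many larvae here, I would exaggerate their role for nymphs.

First, I will run everything in triplicate with negative controls, because scarce template can miss a well.

Second, I will take larval hosts from the once-fed nymphs. Every adult detection goes down as "larval or nymphal meal, stage unresolved," however strong the signal or plausible the host.

Third, I will retain two-host adults once contamination and cross-reaction are excluded. Three hosts in an adult, or two in a nymph, will send me looking for contamination or interrupted feeding.

Fourth, I will calculate shares of detected meals separately by stage, counting each host once per tick and dividing by all host detections. I will not weight by blood DNA content, which does not reliably predict detection.

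Fifth, I will compare detection rates and shares across dates. Spring adults are further from their molt, and host signals can fade unequally, so a shift need not reflect feeding.

Finally, I will calculate the nymphal mouse share as (A − fL)/(1 − f). Here A is the mouse share in adults, L is that in nymphs, and f is the larval fraction of adult detections. Assuming comparable cohorts and detectability, I will sweep f widely, discard values giving negative shares, and report only conclusions that survive. Identifying nymphal hosts directly would require collecting nymphs from animals.

Carryover evidence is sparse and differs between laboratories. I should check it in this species with adults reared on different blood at each stage.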